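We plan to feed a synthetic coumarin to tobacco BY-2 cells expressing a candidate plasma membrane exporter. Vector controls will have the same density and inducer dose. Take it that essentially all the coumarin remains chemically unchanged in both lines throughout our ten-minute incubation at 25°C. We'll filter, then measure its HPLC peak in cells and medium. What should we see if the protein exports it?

The inducer might affect permeability, but your controls receive it too.

Following a single peak raises another question, which is whether the target can slip into an invisible form. Spectroscopists can miss an entire stage in a molecule's relaxation, possibly because their light pulse cannot ionise that state. With fraxetin, BY-2 cells build a large unseen stock of glycosides, and an exporter can reduce it while increasing the free compound, so that export looks like uptake.

That requires appreciable metabolism during the assay, and your compound stays intact. Its peak therefore gives the total, and your method suffices. Convert the readings to moles and divide the cellular amount by the sum for cells and medium. Net export should give a lower fraction than in controls, with correspondingly more coumarin outside.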